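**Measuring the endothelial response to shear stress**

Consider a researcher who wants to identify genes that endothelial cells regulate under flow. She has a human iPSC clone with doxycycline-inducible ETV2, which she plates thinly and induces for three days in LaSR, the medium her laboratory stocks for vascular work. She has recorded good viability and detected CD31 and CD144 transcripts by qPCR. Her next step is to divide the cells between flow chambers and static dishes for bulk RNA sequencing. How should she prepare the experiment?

Bulk sequencing averages over every cell present, and detecting endothelial transcripts does not show how many cells converted. If flow detaches one population preferentially, a change in composition will resemble gene regulation. She therefore needs a nearly pure culture.

The most important choice is the induction medium. Forced ETV2 might seem sufficient in any base, yet LaSR can leave endothelial cells in the minority, while plain DMEM/F12 can bring them above nine in ten. Insulin reduces purity and is present in LaSR's Advanced DMEM/F12 base. It cannot be the whole cause, because mTeSR contains insulin and generally falls between the two. Unsupplemented medium may disadvantage unconverted cells, but this remains unproven.

She should begin with single cells on Matrigel, at 100,000–300,000 cells/cm² in mTeSR with ROCK inhibitor. A day later, the almost confluent sheet goes into plain DMEM/F12 containing just 1 µg/mL doxycycline for three days. The population will shrink, so it needs no spare room.

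On day 3, she measures CD31/CD144 coexpression by flow cytometry and looks for continuous cobblestones. Low purity or colony-like aggregates should prompt a review of medium and density before any search for transgene silencing.

Expansion then restores numbers. She replates about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, where insulin is acceptable. By day 5 she can anticipate around four times her original input. After confirming acetylated LDL uptake, cord formation and TNF-α induction of ICAM1, she splits each independent batch between flow and static conditions.

This approach rests on a few selected, high-copy clones, and not every laboratory sees the same benefit. Before paying for sequencing, compare both media at three densities within the range, measuring purity and yield. The ranking should not be assumed for mRNA delivery, other transcription factors or differentiation through mesoderm.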